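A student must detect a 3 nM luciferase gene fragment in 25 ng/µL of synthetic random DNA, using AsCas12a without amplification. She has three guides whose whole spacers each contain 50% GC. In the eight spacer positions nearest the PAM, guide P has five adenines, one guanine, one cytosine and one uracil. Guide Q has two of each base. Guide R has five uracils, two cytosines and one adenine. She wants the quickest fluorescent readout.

**1. All three guides have the same expected number of decoys, meaning PAMs with a matching seed. Will background delay them equally?**

Probably not. Delay reflects the time spent at each decoy as well as their number, and it can vary severalfold between guides at equal counts. Whole-spacer GC also conceals the relevant differences.

**2. How should she rank them?**

She should score those eight guide bases, looking first for about five or more purines and then for low GC. P leads, with six purines and 25% GC. Q is intermediate. R also has 25% GC, but comes last because pyrimidine-rich seeds, above all uracil-rich ones, tend to be hindered most.

**3. How can she confirm her choice?**

The rule has a narrow evidence base and exceptions, so she should run triplicates with and without the random DNA, subtract no-target controls, and find each time to half-plateau. Dividing the half-time with background by the half-time without gives the slowdown, which measures robustness. For speed, she should take the shortest half-time with background.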